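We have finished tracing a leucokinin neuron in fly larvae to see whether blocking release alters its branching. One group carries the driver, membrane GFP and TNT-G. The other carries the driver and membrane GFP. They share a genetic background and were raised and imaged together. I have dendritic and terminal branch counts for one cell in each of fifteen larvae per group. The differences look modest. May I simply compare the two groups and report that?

A quick verdict that your modest differences must be underestimates would be mistaken. That worry belongs to experiments whose sole baseline is IMPTNT-V, the inactivated toxin. On limited evidence, that construct can alter branching slightly and may retain some activity, which would draw the control toward the experimental group and narrow the gap. Your comparison larvae carry only the driver and GFP. They have no toxin protein to move the baseline, so go ahead with the ordinary two-group analysis.

1. Use each larva as one observation. Plot the individual counts by genotype, and check any surprising values against the original stacks.

2. Keep dendrites and terminals apart. The toxin can add branches in one compartment while removing them in the other, and a combined total could erase both changes.

3. For each compartment, subtract the control mean, R, from the TNT-G mean, T. The difference T − R estimates the total change caused by expressing the construct.

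4. Attach a 95% Welch confidence interval. The standard error is the square root of (vT/15 + vR/15), where vT and vR are the two sample variances. Multiply it by the appropriate t value to get the margin on either side of the difference.

5. Judge the interval against the smallest change that matters biologically. If it includes both zero and a change of that size, call the result inconclusive. Apply no upward correction.

6. Check that GFP brightness is comparable, because fine branches are easier to miss in dim cells.

7. Report the outcome as the effect of TNT-G expression on this neuron's branching. Claims about mechanism need their own follow-up: an expression control would address nonspecific transgene effects, and Kir2.1 would help test whether lost neural activity is responsible, since the toxin also disrupts vesicle trafficking. Neither would change the difference you have measured.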